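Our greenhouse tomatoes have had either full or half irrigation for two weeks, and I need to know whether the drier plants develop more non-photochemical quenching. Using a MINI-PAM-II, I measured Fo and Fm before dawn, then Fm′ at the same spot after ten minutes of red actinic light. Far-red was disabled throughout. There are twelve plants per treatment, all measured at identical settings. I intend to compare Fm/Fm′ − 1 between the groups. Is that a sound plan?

Your plan is sound. The concern with this instrument arises when Fo′ is recorded under its internal far-red light to estimate quenching in open centres. That source can lift the measuring intensity enough to mask the small decline from Fo. You kept far-red disabled, so none of your readings could have been affected, and a far-red calibration would change nothing.

Calculate Fm/Fm′ − 1 for each tomato plant using its own predawn Fm. This gives conventional non-photochemical quenching, measured with centres closed by the pulse. As usual, confirm that the pulses reached a plateau, then report the difference between treatment means with a confidence interval, treating plants as replicates.

Include predawn (Fm − Fo)/Fm as well, because quenching that persists overnight would lower the reference Fm in stressed plants. State whether you subtracted photosystem I fluorescence, since leaving it in lowers the absolute values, and handle both groups alike. You can answer your irrigation question with the data you already have.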